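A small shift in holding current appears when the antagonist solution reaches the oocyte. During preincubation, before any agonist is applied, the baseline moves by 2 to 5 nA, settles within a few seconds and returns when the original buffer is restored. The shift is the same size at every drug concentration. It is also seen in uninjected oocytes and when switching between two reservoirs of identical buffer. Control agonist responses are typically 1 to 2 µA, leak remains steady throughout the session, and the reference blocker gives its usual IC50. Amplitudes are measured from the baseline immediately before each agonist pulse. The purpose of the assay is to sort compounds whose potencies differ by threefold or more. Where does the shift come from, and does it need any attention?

The shift is a harmless solution-switching artefact and needs no correction. Most likely, a slight difference in flow between lines changes the bath level or the flow around the oocyte and reference electrode, producing a tiny offset. Its appearance with identical buffers rules out the drug and vehicle, and its presence in uninjected oocytes rules out the expressed receptor.

At 2 to 5 nA, it is at most 0.5% of the control response, far too little to obscure a threefold potency difference. It also settles before the agonist arrives, so measuring from the immediately preceding baseline already subtracts it. With steady leak and the usual reference IC50, the assay can carry on as it is.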